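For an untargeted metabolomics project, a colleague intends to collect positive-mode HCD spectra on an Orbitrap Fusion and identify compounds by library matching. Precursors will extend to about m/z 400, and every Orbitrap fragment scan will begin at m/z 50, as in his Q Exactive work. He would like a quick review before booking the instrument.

That start suits a Q Exactive, but on a Fusion it can weaken fragments above roughly five times the lower limit, degrading spectra for precursors beyond about m/z 250. The evidence is slight and labs' results disagree, so he should check first. He should infuse a standard near 400 with fragments either side of 250, repeatedly alternating starts of 50 and 85 with nothing else changed. If absolute intensities rise above 250 and hold at 85–250, he should use 85, giving up smaller fragments. If they don't rise, he should keep 50.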